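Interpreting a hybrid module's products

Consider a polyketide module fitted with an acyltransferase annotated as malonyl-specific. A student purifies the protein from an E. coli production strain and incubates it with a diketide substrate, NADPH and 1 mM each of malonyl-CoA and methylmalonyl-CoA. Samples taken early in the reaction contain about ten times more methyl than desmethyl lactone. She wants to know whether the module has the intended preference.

A product ratio approximates the module's selectivity multiplied by the ratio of available substrates. Inside propionate-fed E. coli, scarce malonyl-CoA can conceal a real malonyl preference, which is why such cultures need MatC, MatB and malonate before interpretation.

Here, however, purified protein received equal concentrations of both extenders, so the products can be read directly. The module favours methylmalonyl-CoA roughly tenfold and lacks the intended preference. The student should proceed with ordinary troubleshooting, such as revisiting the annotation, adjusting the junctions or choosing another donor.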